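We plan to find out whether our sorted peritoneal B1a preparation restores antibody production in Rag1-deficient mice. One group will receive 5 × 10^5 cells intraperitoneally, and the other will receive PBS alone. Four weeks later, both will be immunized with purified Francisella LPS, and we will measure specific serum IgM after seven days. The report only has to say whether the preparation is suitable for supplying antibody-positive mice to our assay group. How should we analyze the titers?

Compare the two groups directly. Mice given B1a cells can end up carrying B1b cells too, although labs differ in finding this. Such mixing matters when antibody is credited to one subset. Here the claim concerns the preparation as a whole, and it holds whichever of the transferred cells or their descendants make the IgM.

1. Assign mice to cells or PBS at random, spreading both treatments across cages, so that housing does not masquerade as a treatment effect.
2. Immunize and bleed both groups on the same schedule, because titers change with time after immunization.
3. Run all sera against one reference serum, with both groups on each plate, so that plate differences do not bias the comparison.
4. Report each mouse's titer and the number of mice above the detection limit. Rag1-deficient mice make no antibody of their own, so the PBS group shows the assay background.
5. If recipients clearly exceed that background, conclude that the transferred preparation restores specific IgM, and approve it for the assay group.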